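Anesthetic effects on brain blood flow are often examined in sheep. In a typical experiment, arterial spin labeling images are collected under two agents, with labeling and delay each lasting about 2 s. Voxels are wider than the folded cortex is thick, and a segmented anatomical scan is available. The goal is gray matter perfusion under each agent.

These cortical voxels also contain sulcal cerebrospinal fluid (CSF), which receives labeled water and retains its signal for seconds. Correcting for gray and white matter alone misassigns that signal to cortex. Instead, regress the difference image on gray, white and CSF fractions within 5×5 neighborhoods, and quantify flow from the gray coefficient. In humans, omitting CSF adds roughly 10% in cortex and 30% in choroid plexus. Those sizes are tentative and may differ in sheep, so compare both fits. The CSF coefficient also captures arterial signal and cannot measure blood–CSF exchange.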